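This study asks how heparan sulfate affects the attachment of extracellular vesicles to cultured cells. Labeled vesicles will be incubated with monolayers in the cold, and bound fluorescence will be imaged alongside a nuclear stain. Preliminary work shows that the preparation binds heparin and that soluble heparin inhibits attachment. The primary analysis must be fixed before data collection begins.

Most investigators would start by testing only for lost binding. However, heparan sulfate can obstruct vesicles that heparin inhibits, and its removal can raise fibroblast binding twofold or more.

We will digest cells and vesicles separately with heparinases, verify removal, and set gain on digested pilots to cover 0.1 to 5 times control linearly. Using fluorescence per nucleus, we will report exp(mean(ln(digested/mock))) and test log ratios two-sided. An increase will support a barrier, and a decrease an attachment role. Because published findings conflict, we will determine direction for each vesicle–cell pairing.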